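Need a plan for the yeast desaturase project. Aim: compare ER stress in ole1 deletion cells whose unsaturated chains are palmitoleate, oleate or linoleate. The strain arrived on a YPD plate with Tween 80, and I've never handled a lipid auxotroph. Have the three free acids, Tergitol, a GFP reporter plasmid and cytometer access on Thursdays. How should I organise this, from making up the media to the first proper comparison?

I'd maintain the strain on oleate, transform it once, then grow it for about ten generations on each acid before measuring. Allow roughly four weeks.

- In week one, restreak on YPD with 1% Tween 80 at 30 °C and freeze stocks in 15% glycerol. Confirm that it fails without supplement, restreaking twice because stored lipid supports some growth. Make 100 mM fatty acid stocks in ethanol and keep them in glass under nitrogen at -20 °C, with linoleate in single-use portions because it oxidises readily.

- For media, use synthetic dropout with 1% Tergitol NP-40 and 0.5 mM fatty acid, added fresh, or once agar has cooled to about 55 °C. Leave Tween out of comparisons because it supplies oleate.

- In week two, transform the mutant and its wild-type parent by lithium acetate, keeping oleate in the recovery medium and selection plates. Freeze three transformants of each.

- In week three, measure growth on each acid and use Thursday as a pilot. If one grows poorly, try 0.25 and 1 mM to separate toxicity from shortage.

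- In week four, start cultures on Monday. On Tuesday, wash twice in Tergitol medium and split into the three acids. Dilute on Wednesday, using your growth rates to reach an OD600 of 0.3 to 0.6 on Thursday.

Run all three transformants on each acid alongside the wild type, with ethanol matched throughout. Include cells without GFP for autofluorescence and, assuming yours is a UPR reporter, a portion of each culture given 2 mM DTT for two hours as a positive control. Collect 20,000 single cells, exclude dead ones with propidium iodide and compare median GFP, checking forward scatter because bigger cells look brighter. Repeat on three Thursdays.

Don't leave washed cells waiting without fatty acid, since starvation itself triggers ER stress. Also freeze a well-washed pellet from each condition for GC, because yeast elongates some palmitoleate and you'll want to know what the cells actually contained.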